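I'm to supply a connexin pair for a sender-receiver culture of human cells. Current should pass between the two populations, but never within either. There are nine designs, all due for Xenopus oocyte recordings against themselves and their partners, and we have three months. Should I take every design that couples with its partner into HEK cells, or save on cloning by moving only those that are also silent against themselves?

The cheaper route makes one species the gatekeeper for another. Proteins don't always interact alike in different hosts, and a false rejection at the first gate stays invisible, because nobody retests the rejects.

My gatekeeper would be a frog egg, and I know that an engineered connexin can self-couple there while showing no detectable self-coupling in mammalian cells. Nobody knows why, and a single variant gives me no idea how often. Still, with only nine designs, I could discard the one that works and spend the three months replacing it.

So I'll take the first route, and treat an oocyte positive as something to retest. I'll mix green and far-red tagged HEK293FT populations and measure label exchange by flow cytometry, with about six replicates per pairing and known incompatible pairs for background. Then I'll patch about ten cell pairs per condition, in cells lacking Cx43 and Cx45 so that native coupling can't hide a leak. A design stays if the partners couple and neither self-pairing exceeds background. I'll redesign for self-coupling only if the human cells show it too.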